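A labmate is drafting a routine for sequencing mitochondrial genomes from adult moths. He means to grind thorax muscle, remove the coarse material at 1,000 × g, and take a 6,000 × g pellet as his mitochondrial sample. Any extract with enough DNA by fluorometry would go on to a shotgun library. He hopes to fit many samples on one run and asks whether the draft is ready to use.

The draft stops one spin too early. In adult thoraces of Ostrinia nubilalis, the pellet he describes is rich in nuclear DNA, and a further spin of its supernatant at 13,000 × g gives a mitochondrial-to-nuclear ratio hundreds of times higher. In that species, the later pellet delivers around a quarter of its reads as mitochondrial, where total DNA delivers under one percent. Fluorometry won't warn him, because it counts both genomes alike.

I recommend this version, with every spin at 4 °C for 10 minutes.

1. Disrupt three thoraces in 1 mL of chilled 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8, and keep a little unspun.
2. Sediment the debris at 1,000 × g.
3. Centrifuge the supernatant at 6,000 × g and draw off the liquid without disturbing the pellet.
4. Centrifuge that liquid at 13,000 × g. Extract this pellet and the unspun sample.
5. Measure a mitochondrial gene and a single-copy nuclear gene in both by qPCR. With ΔCt defined as nuclear Ct minus mitochondrial Ct, the enrichment is 2^(ΔCt of pellet − ΔCt of homogenate).

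For O. nubilalis he can use this as written. Other moths may call for other forces, so on his first preparation of each he should retain all pellets. He should also send half of the cleared liquid straight to step 4, because step 3 sacrifices some mitochondrial DNA and isn't proven better than skipping it.

He can then compare final ratios and yields. Where step 3 raises the ratio and leaves enough for a library, it stays. Where it takes too much mitochondrial DNA, a gentler spin is the first thing to try. Where it adds nothing, he should drop it and build his libraries from the direct 13,000 × g pellet.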